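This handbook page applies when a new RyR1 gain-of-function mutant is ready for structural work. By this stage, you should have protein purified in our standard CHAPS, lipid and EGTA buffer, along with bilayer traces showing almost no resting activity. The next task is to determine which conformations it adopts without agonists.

1. Record mutant and wild type with 2 mM ATP at 40 nM free calcium, because resting traces conceal sensitization.

2. If the mutant opens much more, prepare for mostly open particles, because CHAPS with lipid can activate it while wild type remains closed.

3. Match detergent, buffer, support and processing for both, because each may shift class fractions.

4. Classify a pilot by inner helices and gate radius, because this forecast rests on few mutations.

5. Report fractions only relative to matched wild type, because they are not physiological open probabilities.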